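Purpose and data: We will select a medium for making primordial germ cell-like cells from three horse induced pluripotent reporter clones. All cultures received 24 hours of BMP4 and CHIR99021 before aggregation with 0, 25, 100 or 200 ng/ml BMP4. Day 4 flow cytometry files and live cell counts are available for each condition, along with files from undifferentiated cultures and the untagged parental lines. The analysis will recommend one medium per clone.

A hasty analysis would subtract the zero-dose signal as background and could erase the best condition. Following BMP4 and WNT stimulation, additional BMP4 can inhibit germ cell formation. We will therefore gate on undifferentiated and untagged cells, then rank all four doses, including zero, by positive fraction and by yield (positive fraction × live cells per aggregate). We will not assume a rising curve. Support for this effect is limited and comes from rhinoceros cells, so each clone's winner will be repeated and checked for germline markers. A win at zero will not imply BMP independence.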